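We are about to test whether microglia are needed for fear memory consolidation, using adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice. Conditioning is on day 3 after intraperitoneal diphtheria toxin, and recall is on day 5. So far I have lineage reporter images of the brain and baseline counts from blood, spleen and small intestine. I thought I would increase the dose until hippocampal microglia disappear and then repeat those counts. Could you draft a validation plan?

Add the lung, a low dose and a day 1 harvest. Lung interstitial macrophages strongly express Tmem119 and Cx3cr1 in adults. Expect 50 ng to remove them within a day, whereas reducing microglia takes something like ten times more. Your three peripheral tissues could look normal while this population is missing.

1. Let expression decide what you dissect. Check both genes in a multi-organ atlas or by staining, and add any other site where they coincide.

2. Rank candidates by present Cre protein and high Cx3cr1 promoter activity. Your reporter records past recombination, so it can mark cells that will survive treatment.

3. Assign mice to single injections of 0, 50, about 150 or 500 ng, and include receptor-negative littermates given toxin. Go higher or repeat only if hippocampal depletion is inadequate.

4. Collect all organs together on days 1, 3, 5 and 7. After the low dose, expect lung recovery to start near your conditioning day and finish within the week.

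5. Resolve the lung populations, since a pooled count mostly reflects alveolar macrophages. Begin with live CD45-positive events and remove the F4/80-positive, CD11c-high alveolar cells. Next select low-side-scatter cells bearing CD11b and F4/80. Those with CD64 are interstitial macrophages, which you divide by CD206. Those without it are monocytes, which you divide by Ly6C. Count neutrophils and eosinophils for signs of inflammation.

6. Plot absolute counts against dose for each day. If every dose that affects microglia also affects the lung, add a low-dose group to the memory experiment. Confirm that it has depleted lung macrophages and intact microglia through recall.

Impaired memory in that group would argue against microglial loss as the whole explanation. Normal memory would still leave other high-dose effects open, including partial loss of lung monocytes.

The dose gap is approximate, and a behavioral effect of lung depletion is unproven, so rely on your own titration and controls. Switching to inducible Tmem119-Cre would still require a lung check, because expression there persists in adulthood.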